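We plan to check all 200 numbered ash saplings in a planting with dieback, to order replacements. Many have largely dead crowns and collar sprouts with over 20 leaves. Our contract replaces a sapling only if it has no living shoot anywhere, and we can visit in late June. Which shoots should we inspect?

Late flushing often raises fears of calling live ash dead, but a June visit avoids that.

Your trees will be judged on different parts, which misleads when an unrepresentative part stands for the whole. Detergents compared on different regions of pig gut can swap ranks because the regions support cells unequally. Similarly, vigorous ash sprouts can suffer much less necrosis and death than ordinary shoots, so damage surveys must separate them or risk flattering the sickest trees.

Your contract, though, asks only whether anything is alive. Sprouts may well outlast the crown, but a tree with one living sprout is correctly counted as living. Inspect any shoots, without separating classes. Stop at the first live one, and order replacements for the saplings that have none.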